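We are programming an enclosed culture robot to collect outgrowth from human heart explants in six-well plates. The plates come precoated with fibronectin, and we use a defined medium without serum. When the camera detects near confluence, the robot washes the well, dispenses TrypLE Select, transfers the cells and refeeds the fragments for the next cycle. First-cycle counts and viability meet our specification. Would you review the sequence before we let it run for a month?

Add a coating step inside the loop. A precoated well may lose its fibronectin during the first digestion, and your medium may offer no substitute. Cells would keep leaving the tissue but clump or withdraw, so the camera might never trigger another harvest. Extra washes would not help.

Program a calcium- and magnesium-free saline wash, followed by 1× TrypLE Select at 37°C until detachment, capped at seven or eight minutes. Dilute, transfer the cells and rinse slowly to protect the fragments. Next, dispense about 1 mL of 10 µg/mL fibronectin in saline per well, enough to cover surface and tissue, and hold for 30 minutes at 37°C. Exchange it for complete medium and resume incubation. If that hold is awkward, put 10 µg/mL fibronectin in the refeed instead.

This failure is not well documented and may vary with equipment. During commissioning, distribute equal tissue masses from several donors across both options and your existing sequence. Compare viable cells per milligram and second-to-first harvest ratios, and use the camera to confirm outward spreading.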